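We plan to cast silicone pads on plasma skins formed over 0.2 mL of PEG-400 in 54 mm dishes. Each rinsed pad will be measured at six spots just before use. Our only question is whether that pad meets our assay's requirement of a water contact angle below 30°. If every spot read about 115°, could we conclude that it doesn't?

A single unrepresentative patch can mislead, but six agreeing spots would dispose of that concern. Your process does involve loading a flimsy layer that lies on liquid. Such layers can fail over deep liquid, probably because their folds find no footing. Your PEG is nearly 90 μm deep, against a working range of 20–30 μm, so bare silicone is the expected product.

That would undermine a claim that the plasma chemistry is ineffective. You are asking only whether a particular pad wets, however, and a lost skin doesn't falsify that measurement. A pad reading 115° really is hydrophobic, whatever made it so. Take the readings at face value and record it as failing the requirement.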